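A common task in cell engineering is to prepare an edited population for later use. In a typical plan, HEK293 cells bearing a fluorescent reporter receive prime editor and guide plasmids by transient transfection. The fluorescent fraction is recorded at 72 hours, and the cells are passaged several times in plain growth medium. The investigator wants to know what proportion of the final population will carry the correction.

The telling detail is the period of unselected growth between measurement and use. Only cells that received the editor can be edited, and any setback to them lets the others take over. In HEK293 reporter cultures, the edited proportion falls considerably during this period, most of all after polyethylenimine (PEI). The correction nevertheless remains permanent, and sorted, recovered cells carrying it proliferate normally.

Replicates should therefore be read both at 72 hours and at harvest. A decrease greater than their scatter marks the early value as an overestimate. Transfection should use Lipofectamine LTX, FuGENE 6 or TransIT-LT1, which give more editing than PEI and a smaller loss.

An alternative is to integrate editor and guide on a piggyBac transposon, linking puromycin resistance to the editor by P2A and selecting continuously. The editor should be driven by CAG rather than CMV, and its expression checked before low editing is attributed to the guide. Later removal of the transposon can fail and must be confirmed by quantitative PCR.

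For routine transient work, deliver gently and describe the population by its harvest-day value.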